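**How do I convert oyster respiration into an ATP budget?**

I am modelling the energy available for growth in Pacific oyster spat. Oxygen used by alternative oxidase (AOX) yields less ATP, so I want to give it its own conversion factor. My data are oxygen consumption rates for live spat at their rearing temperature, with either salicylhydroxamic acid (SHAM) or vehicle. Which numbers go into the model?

Intact, unstressed animals with AOX can consume more oxygen under SHAM or cyanide alone, sometimes two to three times as much at high doses. Stress may cancel or invert this. Vehicle minus SHAM could therefore corrupt your budget.

Repeat with vehicle, SHAM, cyanide and both, then take rate(cyanide) − rate(cyanide + SHAM). That gives apparent AOX capacity. The actual flux your ATP conversion needs requires oxygen isotope discrimination, so meanwhile model a range of AOX contributions. Findings vary between labs, so check whether either drug stimulates your spat.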